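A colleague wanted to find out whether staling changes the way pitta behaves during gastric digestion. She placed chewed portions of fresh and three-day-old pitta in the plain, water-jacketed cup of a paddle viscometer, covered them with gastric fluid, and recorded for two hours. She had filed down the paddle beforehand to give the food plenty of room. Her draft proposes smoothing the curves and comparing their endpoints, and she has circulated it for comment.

These runs need repeating. Chewed pitta can travel around a smooth cup as one unmixed lump, and filing the paddle probably encourages that. Refit a full-sized paddle and mount three slim, equally spaced vertical baffles on the wall, so the lump breaks against them. Aim for roughly 1 mm of clearance. That figure comes from the Rapid Visco Analyser, so verify free turning and actual breakup here. Skip the smoothing, because momentary spikes, probably from caught fragments, give a qualitative history of disintegration. Compare final baselines only between runs sharing this geometry.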